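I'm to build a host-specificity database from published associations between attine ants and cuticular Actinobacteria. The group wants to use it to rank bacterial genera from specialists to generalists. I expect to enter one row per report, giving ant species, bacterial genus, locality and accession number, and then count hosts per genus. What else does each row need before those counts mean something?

Above all, I need to know how the ants were sampled. Captivity can inflate a host range: *Amycolatopsis* repeatedly appears on the chest plates of captive *Mycetomoellerius zeteki*, yet is missing from wild workers' plates. Whole-ant records can inflate it too, since Panamanian lower attines carry gut *Pseudonocardia* nearly identical to other ants' cuticular ones.

So I'll add columns for field or captive origin, body part and identification method. A row qualifies if the bacterium was identified by sequencing from the cuticle of freshly collected field workers. Wild whole-ant *Pseudonocardia* records from Panamanian leaf-cutters and *Sericomyrmex amabilis* can stay with a note, because their guts lack it. Other regions get the strict filter, as the reach of the canal zone patterns is unsettled.

Is filtering certain to give the right host list? Not for every entry. Filtered records do converge on what direct field sampling shows, but some reports are hard to classify. I'll mark those unresolved and calculate specificity from qualifying rows only.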